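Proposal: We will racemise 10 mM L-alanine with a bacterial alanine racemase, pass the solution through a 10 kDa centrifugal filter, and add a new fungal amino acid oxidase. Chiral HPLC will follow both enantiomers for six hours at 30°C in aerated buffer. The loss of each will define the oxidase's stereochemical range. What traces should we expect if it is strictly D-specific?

Review: The prediction depends on one processing step taking a catalyst all the way to zero. Such steps often leave a little, and because each catalyst molecule acts repeatedly, a little can be enough. In yeast, a potent enzyme can inhibit growth even with its gene switched off, probably because the switch leaks.

Here the filter is the switch. With no racemase left, D-alanine should disappear while L-alanine holds steady. With a trace, L-alanine would be converted to D as the oxidase made room, and both would fall. The authors would then report a strict enzyme as indiscriminate. Activity can survive ultrafiltration, although the evidence comes from a sugar-nucleotide epimerase, so for this racemase it is only a suspicion.

Falling peaks cannot establish the range. Identifying products usually helps, but both enantiomers give pyruvate, so it cannot decide this case unaided. I ask that the authors spike filtrate with fresh L-alanine, omit the oxidase, and check for six hours that no additional D-alanine forms. They should also offer each pure enantiomer separately, without racemase, and measure pyruvate. A strictly D-specific oxidase should produce it from D-alanine alone.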